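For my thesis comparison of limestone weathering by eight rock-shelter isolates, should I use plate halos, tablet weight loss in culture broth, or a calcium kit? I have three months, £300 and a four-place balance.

Use the calcium kit as your main measure. It detects small amounts of dissolution, whereas halos are only semiquantitative and weight changes can be masked by biofilm or lost grains. A basic cresolphthalein kit should fit your budget, provided you can borrow a spectrophotometer.

Run four flasks per isolate plus four sterile controls, each with a matched, sterile limestone tablet in 25 ml of low-phosphate medium containing 5 g/l glucose. Measure pH and filtered calcium at days 0, 7, 14 and 28, after a short pilot to find the dilutions. For any Streptomyces, add flasks and controls with sugar-free minimal medium, since glucose can suppress dissolution by cave strains on minimal agar and might in broth too.

Weigh the tablets too, cleaned and dried to constant mass before and after, since it costs nothing and reprecipitation can make calcium readings underestimate weathering. Without a spectrophotometer, make weight loss your main measure and run for eight weeks.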